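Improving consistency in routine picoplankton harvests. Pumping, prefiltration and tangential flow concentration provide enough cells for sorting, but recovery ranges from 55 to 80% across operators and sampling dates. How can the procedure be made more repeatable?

Standardise the final recovery from the tangential flow unit first, since cells left on the membrane and in the tubing are the likeliest source of operator variation. Stop at a fixed retentate weight, close the permeate line, recirculate gently for five minutes and drain fully. Then rinse twice with one hold-up volume of permeate and pool everything.

Next, fix the running conditions by measurement, because pump settings drift as tubing wears. Use the same crossflow and concentration factor, keep transmembrane pressure around 0.2 to 0.3 bar, and avoid foaming. Work shaded, near ambient water temperature, with a consistent time to sorting.

Differences between dates more likely reflect prefilter loading or membrane fouling. Change prefilters at a set pressure or volume, before flow drops noticeably. Clean the membrane immediately after use, and reclean or replace it if clean water permeability falls below about 80% of baseline.

To locate the losses, record volumes and bead-calibrated cytometry counts for the raw water, prefiltrate, permeate, concentrate and rinses over several runs, using fixed gates. Have two operators process the same water, too: disagreement indicates technique, while agreement points to the samples or membrane condition.

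If counts drop across a cartridge prefilter, try 35 µm pleated polypropylene, since fibrous media can trap 1 µm cells even when pleated and rated at 20 µm. The best rating may vary by product, so check recovery against a 5 µm track-etched membrane, then keep to one type.

If cells still go missing within the loop, trial 0.01% Pluronic F-68, after checking downstream compatibility. A steady 70 to 80% is a reasonable goal, tracked separately for cyanobacteria and the more fragile picoeukaryotes.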